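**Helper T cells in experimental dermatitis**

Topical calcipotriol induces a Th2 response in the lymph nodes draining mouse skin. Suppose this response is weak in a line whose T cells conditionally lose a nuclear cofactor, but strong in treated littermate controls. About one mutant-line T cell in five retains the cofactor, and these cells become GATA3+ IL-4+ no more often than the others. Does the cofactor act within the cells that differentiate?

These frequencies arise collectively, because each cell's differentiation depends partly on IL-4 from other responders. A deleted majority can therefore pull intact cells down with it, probably through cytokine shortage, although direct evidence is lacking. Matching frequencies cannot rule out an intrinsic need.

To decide, reconstitute irradiated hosts with equal amounts of congenically marked mutant and wild-type marrow. Treat the skin after at least eight weeks and compare donors within each animal. Mutant failure beside a robust wild-type response establishes an intrinsic defect. Should both donors fail, increase the wild-type share and repeat.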